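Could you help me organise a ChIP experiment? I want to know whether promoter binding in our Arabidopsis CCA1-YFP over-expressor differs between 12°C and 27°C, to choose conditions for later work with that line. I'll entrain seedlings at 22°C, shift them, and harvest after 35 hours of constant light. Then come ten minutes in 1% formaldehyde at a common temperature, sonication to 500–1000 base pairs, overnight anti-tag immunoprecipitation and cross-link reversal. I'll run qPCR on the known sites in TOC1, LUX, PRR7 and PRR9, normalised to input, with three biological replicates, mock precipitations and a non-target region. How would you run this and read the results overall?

If I imagine this misleading you despite clean mocks and a quiet non-target region, my first suspect is the single harvest time. In wild-type seedlings, 35 hours at different temperatures could leave the clocks at different phases, so a timing difference would look like a binding difference. But constitutive CCA1 over-expression largely stops the clock in constant light and supplies the protein continuously. There should be little rhythm left to produce that error.

Next I wonder whether excess CCA1 occupies sites it normally wouldn't, or fills strong sites at both temperatures. That would matter for claims about native CCA1. You are testing established targets to choose conditions for this same line, however, so its occupancy is exactly what you need, even if temperature acts partly through protein abundance.

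Finally, I consider fixation. A common temperature prevents different cross-linking rates from posing as different binding. It could soften a rapidly reversible effect, but differences in protein level, modification and chromatin built up over 35 hours should largely survive if seedlings go straight into fixative.

I would run it as planned. Shift matched seedlings together under equal light, harvest equal masses directly into formaldehyde, vacuum-infiltrate for the ten minutes, quench with glycine and freeze. Process both temperatures side by side, confirm similar fragment sizes, reserve input and use equal chromatin with ample antibody. Calculate percent input, correcting for the fraction reserved, and check that each target stands clearly above its mock and the non-target region. Then compare temperatures promoter by promoter. A consistent rise across the four with unchanged background means greater binding at that temperature, which I would choose for later work. Mixed changes indicate promoter-specific effects, while similar enrichment means either temperature will serve, within the resolution of three replicates.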